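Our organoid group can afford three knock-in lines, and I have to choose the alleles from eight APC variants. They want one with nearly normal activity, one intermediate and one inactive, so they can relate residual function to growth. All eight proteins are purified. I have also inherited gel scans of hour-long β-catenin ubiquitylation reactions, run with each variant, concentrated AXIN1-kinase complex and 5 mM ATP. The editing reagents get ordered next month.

Concentrated AXIN1 complex with fully active kinases drives substantial β-catenin ubiquitylation without any APC. That squeezes all variants into a narrow range, so I could pick a supposedly inactive allele that really retains half its function, and we would spend months on the wrong line.

I will check the reference lanes first. Unless wild type already stands far above no APC, I will rerun the panel with enough CHIR-99021 in each tube to slow GSK3 without stopping it. APC-free reactions suffer most, which should give a window of about sixfold. My starting point is 5 µM for 30 minutes at our ATP level. Evidence for that exact dose is slim, so I will try 0 to 20 µM on the two references and take the widest ratio with a readable baseline.

From the poly-ubiquitylated fractions, I will compute (variant − no APC)/(wild type − no APC) in three independent experiments, confirm the order at 60 minutes, and nominate alleles near one, one-half and zero. They still need a quick cellular test, because defects such as losing the β-catenin-inhibitory domain are invisible in this purified system.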